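Anything attached near a molecule's working surface can change what it binds. An inhibitor of the enzyme BACE1, for instance, loses potency when coupled to Alexa647, possibly through the dye's shape and charge. It stains live overexpressing cells anyway, but fails after fixation. One success can therefore conceal a handicap.

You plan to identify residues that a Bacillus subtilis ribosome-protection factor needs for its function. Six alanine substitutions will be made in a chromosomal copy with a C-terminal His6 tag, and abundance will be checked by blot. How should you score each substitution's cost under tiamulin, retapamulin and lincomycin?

Once again, a labelled molecule represents the native one across conditions that may expose different weaknesses.

| Role | Staining | Resistance |
|---|---|---|
| Carrier | Inhibitor | Protection factor |
| Attachment | Dye | His6 |
| Reassuring test | Live cells | Tiamulin |
| Revealing test | Fixed cells | Retapamulin |

The tag alone can cost eightfold in retapamulin resistance and nothing against closely related tiamulin, for unknown reasons. Scored against wild type, a harmless substitution would seem to cause a drug-specific defect.

First determine minimum inhibitory concentrations for the parent, tagged strain and knockout on all three drugs. Confirm that the tagged strain sits well above the knockout, leaving room to detect further loss. Score every mutant against that tagged strain, and report the tag's cost separately for each drug.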